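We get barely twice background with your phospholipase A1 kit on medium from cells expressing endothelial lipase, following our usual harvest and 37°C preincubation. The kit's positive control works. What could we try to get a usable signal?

Try skipping the 37°C preincubation, because endothelial lipase can lose half its activity in 15 to 30 minutes at that temperature.

1. Compare your usual treatment with fresh medium kept on ice until substrate addition. Read every minute at room temperature and compare initial slopes against mock-transfected medium.
2. If the mock reads high, harvest without serum or phenol red, since both can interfere.
3. If activity stays low, release surface-bound enzyme with about 0.1 U/ml heparin overnight in a small volume, or concentrate it cold with a 30 kDa filter.
4. If neither helps, blot medium and lysate to check expression and secretion.

If you need the preincubation for an inhibitor, shorten it and match the controls for time and heparin. Around 1 U/ml heparin can speed the enzyme's decay at 37°C, so if you carry over that much, compare a low-heparin harvest. For ANGPTL3, also minimise heparin, which weakens inhibition.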